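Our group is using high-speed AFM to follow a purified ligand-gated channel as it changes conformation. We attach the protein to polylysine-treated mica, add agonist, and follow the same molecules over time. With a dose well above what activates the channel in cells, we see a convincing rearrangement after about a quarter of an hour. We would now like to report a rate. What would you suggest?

What stands out is the combination of polylysine, a high dose and a long wait. The coating may hamper motion or sequester agonist, so a fitted rate could mostly describe your support.

Repeat on uncoated mica, pretreated for 30 minutes with 1 M KCl and rinsed into imaging buffer. Release caged agonist during scanning. Loosely held channels will move, so find them frame by frame, align them, and average about ten at each delay. Support for this comes from P2X4 alone, so compare surfaces under matching conditions and choose the gentlest attachment you can image.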